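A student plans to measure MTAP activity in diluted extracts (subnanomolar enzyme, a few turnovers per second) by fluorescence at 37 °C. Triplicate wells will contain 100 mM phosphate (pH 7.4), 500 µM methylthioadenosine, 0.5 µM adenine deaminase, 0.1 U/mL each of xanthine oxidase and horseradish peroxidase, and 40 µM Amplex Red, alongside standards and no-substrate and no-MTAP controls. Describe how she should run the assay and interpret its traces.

The fluorescence she measures is resorufin, which reports peroxide. MTAP releases adenine, the deaminase converts it to hypoxanthine, and oxidation to urate yields nominally two peroxides per adenine.

The first question is whether those steps keep pace. Even 1 nM MTAP turning over three times per second makes only about 0.2 µM adenine per minute. The oxidase and peroxidase each have a nominal capacity near 100 µM per minute, and the deaminase is in at least 500-fold molar excess over MTAP. Allowing for subsaturating intermediates, that should produce a short lag without limiting the steady rate.

Signal could also arise without MTAP. Extract purines or adenine contaminating the substrate would give an early burst, while Amplex Red oxidation gives slow drift. Her two controls reveal these. Conversely, catalase or thiols could hide signal, although dilution should make this minor, and an adenine spike into extract will check recovery.

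She can run the assay as planned. Have her warm the mixture in the dark, start with extract, and read at roughly 545 nm excitation and 590 nm emission for 20 to 30 minutes. She should fit the linear region after any lag, while only a few micromolar of the dye has been consumed, and correct for control slopes without subtracting shared reagent drift twice. Adenine standards taken through the cascade convert the slope directly to product formation, whereas resorufin or peroxide standards require dividing by two. The corrected slope is MTAP activity at essentially saturating substrate and should double with twice the extract.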